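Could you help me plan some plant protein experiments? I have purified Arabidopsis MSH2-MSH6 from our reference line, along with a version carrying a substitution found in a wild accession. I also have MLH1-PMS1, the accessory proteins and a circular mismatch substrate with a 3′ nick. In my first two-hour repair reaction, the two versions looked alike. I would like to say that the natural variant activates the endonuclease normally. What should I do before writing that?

Your most important next experiment is to compare the two versions at two salt concentrations. An ordinary 100 mM KCl reaction can make a poor activator look normal, possibly by stabilizing weakened contacts. That explanation is unproven, and the evidence is slim and comes from yeast, so treat these amounts as starting values.

1. Tally the salt at every stage, including what arrives with each protein. Use total = Σ(concentration × volume added)/reaction volume, and top up tubes so that they match.

2. Begin with 5 nM DNA and about 0.2 nM Exo1. Adjust Exo1 until little repair remains without MLH1-PMS1, since an excess can excise the long way around the circle. Even fully endonuclease-dependent repair can still hide your defect.

3. Incubate DNA, MSH2-MSH6, MLH1-PMS1, PCNA and RFC for ten minutes at 30 °C with ATP, 4–5 mM magnesium and 0.5 mM manganese before adding the other proteins. Divalent metal is essential here, although your preparation may not benefit from manganese.

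4. Run variant and reference together at 100 and 140 mM total KCl. Should the reference falter at 140 mM, try values in between and keep the highest it fully tolerates.

5. At those same totals, run thirty-minute nicking reactions lacking Exo1, RPA and polymerase. Probe the nicked strand after denaturing electrophoresis. This can reveal partial defects that two hours of repair would blur.

6. Do at least three experiments, and give (variant − background)/(reference − background) separately for each concentration. A ratio that sinks as KCl rises means a salt-sensitive defect.

If your assays conflict, add salt to the passing one, reduce it in the failing one, and see whether both outcomes flip. If the variant passes everything, confirm it genetically in plants, because extra salt cannot be trusted to expose a function that the reaction never uses.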